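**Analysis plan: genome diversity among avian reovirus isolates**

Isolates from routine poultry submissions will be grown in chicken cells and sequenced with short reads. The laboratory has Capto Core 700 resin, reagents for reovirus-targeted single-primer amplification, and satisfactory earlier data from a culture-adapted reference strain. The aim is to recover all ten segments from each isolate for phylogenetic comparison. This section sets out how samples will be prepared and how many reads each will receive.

The obvious choice is resin and amplification alone, with pooling based on the reference strain. However, adapted strains can mask host carryover that typically leaves field isolates 1–5% viral. We will therefore deplete chicken 18S, 28S and mitochondrial RNAs before reverse transcription, using DNA probes, RNase H, DNase I and bead cleanup. This usually yields over 50% viral reads. Raw reads per isolate will be 200 × 23,500 / (usable read length × pass fraction × viral fraction). Because supporting evidence is limited, we will assume 10% until a mapped pilot of our isolates refines it.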